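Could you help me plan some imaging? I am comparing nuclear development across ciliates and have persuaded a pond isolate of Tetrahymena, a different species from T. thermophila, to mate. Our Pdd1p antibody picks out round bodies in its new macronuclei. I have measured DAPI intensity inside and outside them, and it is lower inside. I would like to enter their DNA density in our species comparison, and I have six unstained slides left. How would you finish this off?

Hold off on entering them as DNA-poor. In T. thermophila, these bodies are faint with DAPI yet bright with anti-DNA antibody, so they probably concentrate DNA. That evidence is qualitative, and your species needs its own test. Co-stain for Pdd1p and double-stranded DNA with antibodies from different hosts, including a DNase control. Divide background-subtracted body intensity by background-subtracted nucleoplasm intensity. An antibody ratio above 1 suggests the same reversal. If you know an eliminated repeat, confirm its location by in situ hybridization. Switching dyes cannot settle this, because the bias is unexplained.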